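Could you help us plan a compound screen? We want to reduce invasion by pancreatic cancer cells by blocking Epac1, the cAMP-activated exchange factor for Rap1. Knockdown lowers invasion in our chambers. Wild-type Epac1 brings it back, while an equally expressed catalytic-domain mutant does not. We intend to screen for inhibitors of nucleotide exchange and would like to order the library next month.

Before ordering, test whether invasion needs exchange activity. Your mutant may also have lost a binding function, in which case exchange inhibitors could leave invasion untouched.

Block activation from another domain by substituting a single cAMP-contact residue. Express this variant alongside your existing constructs at matched levels in depleted cells, then measure invasion and both basal and stimulated Rap1 activation.

If it restores invasion and careful checks find no residual activity, consider targeting Epac1's interactions or abundance instead. If both mutants fail, your screen is better justified, although catalytic dependence remains unproven.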